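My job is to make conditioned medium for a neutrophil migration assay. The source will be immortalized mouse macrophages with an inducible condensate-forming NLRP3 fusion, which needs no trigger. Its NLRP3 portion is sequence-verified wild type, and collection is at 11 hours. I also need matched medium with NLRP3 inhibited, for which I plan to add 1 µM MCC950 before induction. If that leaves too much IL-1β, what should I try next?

A mutation in the drug's binding site is the obvious suspect, but the sequencing disposes of that. I keep returning instead to how this protein is turned on. I am borrowing a dose from normally activated cells and applying it to a target that is jammed together by a tag. A drug that steadies the off state depends on that state being available, and enforced contact with neighbours may make it scarce.

For me, the off state is the closed NACHT domain, and the condensate probably loosens it. My supposedly inhibited medium could then be as inflammatory as the untreated batch. Equal migration towards both would tempt me to say that NLRP3 contributes nothing, or to discard the line as a tag artefact.

Condensate fusions in these cells can resist MCC950 even at 10 µM, with the drug present before the protein is made, so more drug or earlier dosing is a poor bet. They still signal through NACHT and respond to inhibitors that act differently.

I'll therefore try CY-09 at 1.5–6 µM and oridonin at 0.5–2.5 µM, added 30 minutes before LPS and inducer, and express IL-1β as a percentage of this line's vehicle value. R258W cells on the same schedule will tell me whether the MCC950 itself is sound. For making medium, I'll pick a dose that suppresses the fusion but spares cells expressing a trimerized pyrin domain, where any drop would point to priming, viability or downstream effects.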